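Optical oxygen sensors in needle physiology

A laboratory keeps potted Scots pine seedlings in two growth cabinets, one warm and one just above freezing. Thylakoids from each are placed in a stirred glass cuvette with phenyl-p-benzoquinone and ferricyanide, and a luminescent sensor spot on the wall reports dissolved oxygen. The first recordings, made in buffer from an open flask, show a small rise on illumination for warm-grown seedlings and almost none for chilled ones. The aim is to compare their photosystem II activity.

Make these measurements in oxygen-free buffer. Like a Clark electrode, an optical sensor reports the balance of production and consumption. Pine thylakoids consume oxygen in the light despite the added acceptors, especially after cold acclimation, so a flat trace can conceal working photosystem II. Subtracting a dark baseline cannot remove a reaction that requires light.

Bubble nitrogen through the closed cuvette until the calibrated sensor reads zero. Add the thylakoids in darkness and continue bubbling until it reads zero again, because the sample brings oxygen with it. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Treat both groups identically.

Fit an early linear slope, since newly evolved oxygen can restart the uptake. Correct for drift, normalise to chlorophyll, and report both this rate and the 60-second yield as net values.

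Support for purging comes from limited electrode work on Scots pine, so run matched aliquots in air in your own cuvette. Lower or falling traces there indicate oxygen-dependent interference.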